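When you reuse a platinum/nickel electrode to measure glucose in neutral solution, the oxidation current falls over successive scans, so later samples can read low. The strongly negative pulse before each scan does not prevent this. Hold at −0.2 V for 60 s between scans, which preserves reuse better than 0 or +0.2 V. All potentials are versus Ag/AgCl.

Platinum generates local hydroxide during the pulse, and oxidized nickel then oxidizes glucose. The hold possibly releases gluconate bound to the nickel, but it may instead reset the nickel oxide or local pH.

Without stirring, apply −0.9 V for 20 s, then immediately scan from 0 to +0.8 V and back, trying 50 mV/s first. Hold at −0.2 V for 60 s in the same solution, then replace it. Five cycles, each in fresh buffer, are a workable way to condition a new electrode, lowering the background and making the nickel peaks clearer.

Calibrate with R = |anodic current near +0.7 V / cathodic current near +0.5 V|. Expect linearity to about 4 mM, versus about 0.5 mM for anodic current alone. The detection limit is roughly fivefold worse, around 0.3 mM, so use anodic current for very dilute samples. Track raw currents too, because a ratio can hide signal loss.

Dilute serum fivefold in buffer and read R against buffer standards run on the same electrode. Expect nearly full recovery, whereas undiluted serum reads roughly fivefold low, and a stronger pulse does not help.

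Expect urate, ascorbate and added sodium chloride to interfere on fresh, single-use electrodes, but only slightly with this reuse procedure. This is not a like-for-like comparison, since conditioning, cleaning, the peak used in the ratio, or taking all readings on one electrode could each be responsible. Include interferent controls for your samples.

This advice holds for laser-made carbon nanofiber electrodes with a 1:3 Pt:Ni molar ratio, in 40 µL drops of phosphate-buffered saline at pH 7.4, and the full procedure also works in diluted human serum. The current loss occurs at 10 mM glucose and may differ at lower levels. Brief anodic cleaning remains standard where platinum or gold itself oxidizes glucose, and some other hydroxide-generating sensors use +1.0 V for 2 s.

For other Pt/Ni designs, repeat a high standard in fresh drops on replicate conditioned electrodes, comparing raw currents after 60 s at open circuit, −0.4, −0.2 and 0 V. Keep the setting with the least drift, skipping the hold if open circuit does as well and trying a brief anodic pulse if all drift.

By default, hold at −0.2 V for 60 s after every scan, then replace the solution before the next pulse.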